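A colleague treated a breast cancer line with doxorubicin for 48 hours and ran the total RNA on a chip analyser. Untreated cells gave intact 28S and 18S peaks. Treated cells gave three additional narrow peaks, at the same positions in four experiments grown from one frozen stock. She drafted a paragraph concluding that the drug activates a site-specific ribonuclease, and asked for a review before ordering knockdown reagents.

Patterns like this can come from the cells' own response or from that response altered by infection. Clean cells given chemotherapy typically yield diffuse fragments between 28S and 18S and below 18S. Mycoplasma can replace that smear with a few tidy bands.

The draft therefore goes beyond the evidence. Four experiments from one stock would share its infection, and infected cells can have intact RNA until they are treated. Apoptosis and antiviral responses also produce discrete fragments, so shape cannot settle the matter.

Before ordering anything, she should test the cultures she actually used for Mycoplasma by PCR. Meanwhile, the paragraph should describe the peaks as possibly due to contamination and propose no mechanism.

If the test is positive, she should repeat the treatment in clean cells, or cured and retested ones, extracting untreated controls alongside. A switch to diffuse fragments would implicate infection, and she should not discard that smear as a failed preparation. Specific cleavage is worth pursuing only if the narrow peaks persist in clean cells.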